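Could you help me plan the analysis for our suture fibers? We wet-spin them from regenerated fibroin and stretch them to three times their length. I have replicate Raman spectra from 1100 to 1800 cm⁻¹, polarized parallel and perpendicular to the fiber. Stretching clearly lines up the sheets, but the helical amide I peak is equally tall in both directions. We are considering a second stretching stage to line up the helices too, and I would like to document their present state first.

Measure the polarization of the helical bands at 1266, 1241 and 1416 cm⁻¹ before changing your process, because the helices may already be aligned.

The quantity you need is P = (I∥ − I⊥)/(I∥ + I⊥). In theory, perfectly axial α-helices give about +0.71 in amide I and 3₁-helices give −0.73. They overlap, so similar contributions average to almost nothing. Their amide III values, −0.53 and +0.89 respectively, cancel at a different composition.

1. Fit each pair of spectra simultaneously over 1150–1750 cm⁻¹, keeping their relative intensities. Use Gaussian–Lorentzian peaks whose positions, widths and shapes are shared.
2. Place amide I components at 1640 (coil), 1658 (helix), 1671 (sheet), 1684 and 1698 cm⁻¹ (turns). Give amide III about six components, including 1241 and 1266 cm⁻¹, and fit 1416 cm⁻¹ with its neighbors.
3. Compute P from heights. Get uncertainties from replicates and about 15 refits, shifting starting positions and widths by ±5 cm⁻¹ and heights by 10%.
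4. Confirm that coil is near zero and that the sheet bands agree in magnitude, with amide I negative. Vary the widths around 1266 cm⁻¹ to check that its result holds.
5. If 1658 cm⁻¹ stays near zero while 1266 and 1416 cm⁻¹ are clearly polarized, conclude that the helices are oriented and probably mixed. If amide I and III prove to have opposite signs, the values above identify the dominant type, assuming axial alignment. Randomness is a fair reading only when all helical bands are near zero with small errors. Anything else is inconclusive, including polarization at 1241 cm⁻¹ alone, which your sheets could produce.

Cancellation has been inferred in just one silk, so seek support from polarized infrared near 1265 cm⁻¹ for orientation and solid-state ¹³C NMR for helix types. Avoid quoting a percentage alignment, since these spectra cannot separate alignment from composition. They also assume symmetry around the fiber and can miss some tilted arrangements.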